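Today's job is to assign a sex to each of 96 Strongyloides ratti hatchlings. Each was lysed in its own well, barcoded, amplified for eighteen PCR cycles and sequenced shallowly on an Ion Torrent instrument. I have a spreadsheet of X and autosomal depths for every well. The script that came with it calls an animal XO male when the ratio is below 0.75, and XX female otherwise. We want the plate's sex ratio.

Running this script unchanged could label every female a male. Its cutoff sits halfway between 1 and 0.5, yet amplified XX larvae of this species can sit around 0.7. The suspected reason is that PCR recovers the X poorly, its GC being a couple of points below that of the already AT-rich autosomes. Sequencing animals separately on a different machine still leaves that PCR step in place.

What I need is a set of known females. I will put several infective larvae, which are always XX, through identical lysis, polymerase, cycling, sequencing and filtering, with comparable DNA input. Their average ratio gives me b.

Then I will divide each well's ratio by b. Females should gather near 1 and males near 0.5, and only then does 0.75 make sense. Were b 0.68, the raw cutoff would be 0.51. I will repeat ambiguous wells before counting.

Not every lab finds this distortion, and I have no trustworthy figure for our instrument. I will check its size in the controls and make sure that calls hold across GC bins and X scaffolds.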